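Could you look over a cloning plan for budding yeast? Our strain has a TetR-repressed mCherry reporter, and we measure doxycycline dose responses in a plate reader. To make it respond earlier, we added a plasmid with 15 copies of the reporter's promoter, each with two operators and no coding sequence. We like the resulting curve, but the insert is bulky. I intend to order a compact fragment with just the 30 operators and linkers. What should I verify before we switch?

Order shorter fragments as well, because 30 bare operators may tie up more TetR than your 30 promoter-embedded ones. Matching the count ignores the surroundings of each site. Promoters can initiate transcription without a coding sequence, which may disturb repressor binding, although that explanation is unproven. Expect the compact insert to give brighter uninduced cells, less fold induction and a midpoint at lower doxycycline.

This expectation rests mainly on TetR in E. coli, with only indirect support in yeast, so test both layouts in your strain.

Make bare arrays of 6, 12, 20 and 30 operators with varied 10–30 bp linkers, no promoter elements and a terminator afterward. Compare them with 3, 6, 10 and 15 promoters on the same vector, and include that vector without an insert. Add several doxycycline dilutions below your present lowest dose.

Fit a Hill curve with a baseline to each. Plot midpoint, baseline and fold induction against operators per plasmid multiplied by plasmid copy number. Adopt the shortest bare array that reproduces your current response, and digest recovered plasmid after passaging to confirm its length.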